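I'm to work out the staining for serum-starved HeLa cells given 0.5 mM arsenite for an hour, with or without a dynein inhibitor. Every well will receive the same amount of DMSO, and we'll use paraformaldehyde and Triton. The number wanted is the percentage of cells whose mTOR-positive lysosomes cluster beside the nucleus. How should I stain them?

Solvent effects are the obvious worry, but DMSO is matched throughout. More interesting is that I'd normally follow this protein with one probe, although it can occupy two settings. A detector may register one state and omit another. In magnetic resonance measurements of red cell calcium, a probably protein-bound form of the indicator fades into the baseline, so uptake reads low.

Something similar may well happen on my coverslips. After arsenite, clone 7C10 shows lysosomal mTOR, while the stress granule pool takes another antibody, such as sc-1549-R. But that misleads only if the unseen pool belongs in the answer. I'm scoring where lysosomes sit, and granules wouldn't count however brightly they stained.

So Cell Signaling 7C10 alone will do for mTOR. I'll co-stain LAMP1, score perinuclear clusters of double-positive puncta in each condition, and report the result as the positioning of mTOR-positive lysosomes.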